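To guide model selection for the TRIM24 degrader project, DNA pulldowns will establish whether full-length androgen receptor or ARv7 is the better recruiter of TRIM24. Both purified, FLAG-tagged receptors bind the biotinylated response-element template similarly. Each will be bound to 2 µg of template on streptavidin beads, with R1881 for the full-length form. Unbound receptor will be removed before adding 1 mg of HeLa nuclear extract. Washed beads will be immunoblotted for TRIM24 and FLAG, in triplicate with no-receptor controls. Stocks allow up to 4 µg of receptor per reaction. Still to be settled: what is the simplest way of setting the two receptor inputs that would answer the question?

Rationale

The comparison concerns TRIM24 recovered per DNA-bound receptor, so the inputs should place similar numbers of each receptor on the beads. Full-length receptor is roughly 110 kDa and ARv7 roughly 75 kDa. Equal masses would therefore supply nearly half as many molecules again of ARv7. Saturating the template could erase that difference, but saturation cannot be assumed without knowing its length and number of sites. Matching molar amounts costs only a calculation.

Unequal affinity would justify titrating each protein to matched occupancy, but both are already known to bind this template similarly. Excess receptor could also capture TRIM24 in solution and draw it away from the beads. Does removing unbound protein close that route? It clears only what is free at that moment, and more may come off the DNA once extract is added. Recovery therefore cannot be assumed to rise with input.

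How the two forms respond could not be worked out from these facts. Experimental data, though sparse, indicate that extra ARv7 can lower coactivator recovery before the template is full, and that its optimum can lie several-fold below the full-length optimum. Whether released receptor is responsible remains untested. Matching molar amounts without knowing the curves thus risks catching ARv7 past its peak.

The simplest adequate plan is one twofold series per receptor, from 0.06 to 4 µg, through the whole assay, reading an established shared coactivator such as CARM1. TRIM24 will then be compared in triplicate at each form's lowest near-maximal input, accepting unequal amounts and reporting background-subtracted recovery with and without FLAG normalisation.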